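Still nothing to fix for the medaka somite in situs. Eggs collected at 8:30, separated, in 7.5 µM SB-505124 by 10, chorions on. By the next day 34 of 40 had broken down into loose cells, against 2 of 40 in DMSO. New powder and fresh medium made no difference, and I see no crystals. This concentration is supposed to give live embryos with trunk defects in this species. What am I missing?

You're very likely treating too early. Medaka tend to disintegrate if given SB-505124 before the blastula stage, although zebrafish tolerate that timing, and the reason isn't known. Eggs collected at 8:30 are only in early cleavage by 10, assuming they were spawned around lights-on. Hold them in plain medium until they are blastulae, Iwamatsu stages 10 to 11, roughly 6 to 8 hours after fertilization at 28 °C. Stage them under the scope, set aside stragglers, then add 7.5 µM and leave it in, chorions on. Don't wait for gastrulation, when Nodal will already have acted. By late segmentation, expect intact embryos with missing somites, severe nervous system defects and often cyclopia.

A less likely possibility is that the effective dose is too high for your strain or conditions. That calls for less drug or a washout. Your healthy DMSO controls argue against handling or solvent alone, and the new powder makes a bad batch unlikely, though it's worth redoing the stock calculation, since an error there would carry over.

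You can separate these with one collection. Start 7.5 µM at your usual time, at stage 10 and at stage 11, and add 2 and 4 µM groups at stage 10. Use 15 to 20 eggs each, with matched DMSO. Look at the early group every hour or two. Irregular cleavage or loosening cells before the blastula stage would point to toxicity, since zygotic Nodal signalling has barely begun. If later addition rescues them, it was timing, and if only lower doses survive, it was concentration.

Should everything still die, try a two to four hour pulse from late blastula, followed by three washes. Take the condition that gives live embryos with trunk defects, and fix when DMSO siblings reach your target stage, because treated embryos may not have countable somites. Fix survivors from the pilot too, so you can start the in situs.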